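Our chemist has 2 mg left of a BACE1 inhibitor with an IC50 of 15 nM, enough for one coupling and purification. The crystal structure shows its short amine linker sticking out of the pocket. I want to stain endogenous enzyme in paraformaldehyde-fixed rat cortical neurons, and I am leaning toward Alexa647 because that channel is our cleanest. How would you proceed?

Make the Alexa488 conjugate. The dye rivals the inhibitor in size and contributes to binding even when the linker leaves the pocket. The cyanine Alexa647 can cost about a hundredfold in potency relative to a sulfonated rhodamine, and may give no stain after fixation. A clean channel cannot compensate for that.

Assay the product beside the parent inhibitor, with probe-only wells to catch dye fluorescence in the readout. Confirm binding independently, for example by fluorescence correlation spectroscopy. Estimate occupancy as c/(c + Kd), where c is free probe concentration, treating IC50 as only a rough guide to Kd.

Stain fixed, permeabilized neurons with 100 to 300 nM probe for 15 minutes at room temperature and pH 7.4, then wash and titrate for contrast. Run unfixed cells alongside, and try labeling before fixation if only those stain. Signal should disappear after preincubation with about 2 µM unlabeled inhibitor, and in knockout cells.

Keep these checks, because the dye preference comes from a single inhibitor and linker, and rhodamines can also impair binding.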